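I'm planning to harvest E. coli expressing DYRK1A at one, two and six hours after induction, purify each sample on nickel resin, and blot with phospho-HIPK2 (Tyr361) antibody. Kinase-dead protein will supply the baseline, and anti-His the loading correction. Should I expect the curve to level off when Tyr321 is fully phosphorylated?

You'd be following one site against a baseline from which every autophosphorylation site is missing. Anything that depends on activity rises above such a baseline, so several reactions can blend into one convincing curve.

I expect signal in wild type and none in the dead protein, but can't predict the shape. If other tyrosines fill later, the curve could keep climbing after Tyr321 is complete, making the loop seem slow.

Your antibody recognises bacterial DYRK1A-Y321F too, probably via other autophosphorylated tyrosines, whatever the sequence similarity and literature suggest. Label the axis as antibody signal per total protein, and interpret it as tyrosine autophosphorylation at unidentified sites. Subtracting a Y321F curve won't rescue it, since that mutation may alter activity. For Tyr321 itself, use tandem mass spectrometry, or first find an antibody that detects wild type but misses both the dead protein and a Y321F shown to autophosphorylate elsewhere.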